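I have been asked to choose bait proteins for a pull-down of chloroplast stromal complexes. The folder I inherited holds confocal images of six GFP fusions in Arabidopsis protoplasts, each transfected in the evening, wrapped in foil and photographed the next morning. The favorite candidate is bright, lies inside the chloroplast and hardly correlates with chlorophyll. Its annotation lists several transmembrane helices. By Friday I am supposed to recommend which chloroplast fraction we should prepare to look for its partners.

My choice of fraction rests on that localization, and the foil makes it doubtful. Darkness allows import but can stall thylakoid delivery. Evidence across proteins is thin, so I will test ours.

I need donors on a reversed 12-hour light cycle, making my night their day. I will split transfected cells between lit and dark plates in W5 for 12 hours at 22 °C, with stromal and envelope marker controls. If light brings the candidate onto chlorophyll while the stromal marker stays separate, I will recommend thylakoids. If the plates agree, either can guide my choice.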